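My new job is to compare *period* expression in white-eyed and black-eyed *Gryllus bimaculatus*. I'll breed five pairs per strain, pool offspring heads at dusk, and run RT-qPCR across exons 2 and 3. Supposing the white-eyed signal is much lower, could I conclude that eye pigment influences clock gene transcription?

I'm treating a stock as ordinary in everything except its named trait. Lines lose functions unnoticed, and the absence gets read as biology of the experiment. HepG2 liver cancer cells barely express the enzyme NSD1, so an uneventful knockdown can be mistaken for redundancy.

My target might be missing too. At least one white-eyed colony carries a knockout-like *period* deletion whose transcripts lack exons 2–10. It would lower my signal, and I'd wrongly credit pigment.

So I first need two intact copies in every parent. Sequencing won't show that, because a carrier's good allele reads normally. I'll amplify genomic exons 1–3 with an unlinked control, logging persistent blanks at only 2 and 3 as likely homozygotes. Then I'll quantify exon 2 against a single-copy autosomal gene, exclude animals near 0.5, and breed from those near 1.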